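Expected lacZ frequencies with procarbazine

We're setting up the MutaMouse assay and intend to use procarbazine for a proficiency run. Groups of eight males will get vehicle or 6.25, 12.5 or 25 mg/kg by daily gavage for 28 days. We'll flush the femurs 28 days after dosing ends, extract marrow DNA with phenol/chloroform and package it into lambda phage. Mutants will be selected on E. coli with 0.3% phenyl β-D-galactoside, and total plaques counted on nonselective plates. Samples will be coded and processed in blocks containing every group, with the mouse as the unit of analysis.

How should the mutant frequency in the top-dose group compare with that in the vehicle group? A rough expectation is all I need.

I start from procarbazine being metabolized to a DNA-methylating agent that reaches bone marrow well. Twenty-eight daily doses give dividing cells ample opportunity to turn that damage into permanent lacZ mutations.

Could the mutants disappear during the 28-day wait? Most maturing cells present at the last dose will have left, but their replacements come from stem and progenitor cells that were also exposed. The transgene is neutral, so mutants suffer no disadvantage from it and pass the mutation to their descendants. To erase the response, the marrow would have to be repopulated almost entirely from cells that escaped mutation. Slowly dividing stem cells may carry fewer mutations, which could trim the increase, but near-complete escape after four weeks of dosing is unlikely.

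I therefore expect the 25 mg/kg group to be clearly above vehicle, by severalfold and roughly five to ten times. As a rough guide, that means a vehicle frequency near 5 per 100,000 plaques against a few tens per 100,000 at the top dose, with the lower doses in between. The exact multiple is uncertain, but your schedule should give a clear positive for the proficiency run.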